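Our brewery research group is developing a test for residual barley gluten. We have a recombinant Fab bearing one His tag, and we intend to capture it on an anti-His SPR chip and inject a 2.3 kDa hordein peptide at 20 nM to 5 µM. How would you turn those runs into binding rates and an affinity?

Examine the 5 µM injections first. With human Fabs attached like yours, some peptides produce a falling signal during high-concentration injections, even after reference and blank subtraction. Plan for that with hordein, and skip global 1:1 fitting, which cannot represent the fall.

Keep only the association data preceding any decline. Fit y = Beq × (1 − exp(−kobs × t)) for the plateau Beq and rate kobs, then read kon from the slope of kobs against concentration. Determine koff from dissociation alone, and quote koff/kon as your KD.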